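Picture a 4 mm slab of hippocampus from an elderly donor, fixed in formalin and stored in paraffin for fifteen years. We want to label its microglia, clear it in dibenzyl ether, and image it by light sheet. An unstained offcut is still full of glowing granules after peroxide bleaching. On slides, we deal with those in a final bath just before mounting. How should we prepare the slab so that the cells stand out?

Those granules are probably lipofuscin, and copper sulfate will dim them. What you must remember is that the copper goes in before any antibody. On a slide, quenching last costs a little signal. In a cleared slab, it suppresses your microglial label along with the pigment, and you cannot rely on washing to bring it back. Copper probably acts on the bound fluorophores, though that is unproven.

So, after bleaching, give the slab two one-hour PBS washes. Shake it gently for three hours, in darkness at room temperature, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash twice more for an hour each, then overnight. Now you can stain. Will the glow creep back meanwhile? No, the suppression lasts through weeks of labeling and clearing.

The evidence for this order is qualitative, and results differ between labs, so check it. Prepare matched pieces with and without copper, including no-primary controls. At identical settings, measure background and background-subtracted signal at the surface and center. You want dimmer granules and equally bright microglia.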